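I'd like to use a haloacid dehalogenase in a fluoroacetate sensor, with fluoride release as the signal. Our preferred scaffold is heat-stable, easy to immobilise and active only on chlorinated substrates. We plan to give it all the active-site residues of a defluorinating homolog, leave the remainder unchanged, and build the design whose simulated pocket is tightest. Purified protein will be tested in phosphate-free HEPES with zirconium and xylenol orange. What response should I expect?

Phosphate interference is the usual concern with that reagent, but your buffer removes it.

I would look harder at the assumption that a function travels with the small region where it happens. If distant parts help that region work, a faithful local copy leaves some of the necessary machinery behind. Judging the copy by its local shape then overlooks the same omission.

Your design takes the donor's active site but keeps the scaffold's surroundings, including its C-terminus. In this family, those outside residues help determine specificity. The likeliest result is therefore an enzyme that still dechlorinates but releases little or no fluoride, and you could waste months blaming the sensor format. A tight simulated pocket offers no reassurance, since compactness does not separate defluorinators from their other relatives. Adding the donor's last 41 residues might give weak activity, though the evidence for that is narrow.

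I would look for a natural defluorinator instead. Clade membership won't identify one, so gather homologs with measured activity, including confirmed negatives, and align them with your candidates from end to end. Train a random forest on that alignment and test it with whole sequence clusters withheld. It has had little prospective testing, but it is better supported than pocket geometry. Choose mostly diverse candidates with probabilities above about 0.8, and incubate them with 1 mM fluoroacetate for 24 hours at 37 °C. If you also build the graft, run chloroacetate alongside, so that you can tell dead protein from an enzyme that only dechlorinates.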